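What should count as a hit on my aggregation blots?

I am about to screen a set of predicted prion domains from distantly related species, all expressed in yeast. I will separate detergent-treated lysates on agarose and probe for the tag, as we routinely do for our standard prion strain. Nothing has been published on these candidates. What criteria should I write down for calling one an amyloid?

Your candidates are uncharacterized, so you cannot assume they melt like your standard prion. Some amyloids partly survive boiling in SDS, and some migrate only once boiled.

Load every candidate twice, after about 7 minutes in 1% SDS at room temperature or in boiling water. Accept a high-molecular-weight smear in either lane, without requiring collapse to monomer. Your standard prion should collapse, which verifies the heating.

Nobody knows how common these exceptions are, and detergent resistance is not structural proof, so follow up hits with thioflavin T staining.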